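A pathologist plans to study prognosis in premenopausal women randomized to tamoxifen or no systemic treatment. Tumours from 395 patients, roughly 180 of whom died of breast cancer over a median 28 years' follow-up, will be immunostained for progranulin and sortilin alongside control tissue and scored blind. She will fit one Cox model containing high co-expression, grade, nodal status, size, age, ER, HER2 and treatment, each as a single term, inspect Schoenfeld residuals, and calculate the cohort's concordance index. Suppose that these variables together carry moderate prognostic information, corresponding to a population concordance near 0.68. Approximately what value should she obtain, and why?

I start with what concordance responds to: how often, among comparable pairs of women, the one who dies of breast cancer earlier has the higher fitted risk. Real prognostic information raises it, but so does noise that the coefficients have absorbed, because the same patients are used for fitting and evaluation.

How much could noise contribute? If none of the variables mattered, I would expect an apparent concordance of roughly 0.55, since the fit would point entirely along chance associations. That excess doesn't simply add to a real signal, however. With a true value near 0.68, noise only slightly tilts an already informative ranking. She has about 22 events per coefficient, with no variable selection or cutpoint search described, so I estimate optimism of roughly 0.01 to 0.02. It would need to approach 0.05 to change the interpretation.

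Could the long follow-up hide signal? The effects of ER and grade often fade, so single coefficients average over time. Her Schoenfeld residuals should reveal marked departures, and I see little reason to discount a stated concordance for this population further.

She should obtain about 0.68 to 0.70, most likely near 0.69, with a rough sampling margin of 0.04 either way. That mostly reflects real, moderate discrimination, and bootstrap correction should lower it only slightly.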